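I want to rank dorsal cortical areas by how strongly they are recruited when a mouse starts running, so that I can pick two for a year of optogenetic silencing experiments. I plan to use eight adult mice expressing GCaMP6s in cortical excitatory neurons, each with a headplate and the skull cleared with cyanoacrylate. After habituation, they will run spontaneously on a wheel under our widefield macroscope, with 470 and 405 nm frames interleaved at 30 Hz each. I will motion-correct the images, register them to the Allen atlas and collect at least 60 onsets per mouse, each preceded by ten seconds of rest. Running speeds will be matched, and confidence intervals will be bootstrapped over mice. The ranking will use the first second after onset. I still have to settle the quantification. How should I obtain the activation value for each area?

A ranking needs any measurement error to be roughly equal across areas. The usual calculation, 470 nm ΔF/F minus a scaled 405 nm signal, would give me that if the violet channel tracked the blood artifact equally well everywhere. Nothing in my plan tests this.

Haemoglobin absorbs much more strongly at 405 nm, so the two wavelengths sample different depths and respond differently to oxygenation. One coefficient per pixel cannot fully capture both volume and oxygenation changes. Also, 405 nm is only approximately calcium-independent for GCaMP6s. Since running drives calcium and blood flow together, a regression fitted during running could remove real signal, while one fitted at rest might not transfer.

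Using the first second helps, because much of the vascular response comes later. But arteries can begin dilating within that second, and preparation to run may give them a head start. I would expect the residual to differ between limb areas and retrosplenial cortex beside the sinus. It probably wouldn't turn the weakest area into the strongest, but it could swap second and third, which is my whole decision. Bootstrapping cannot expose a bias shared by all eight mice.

Other worries are smaller. Ten seconds of rest allows earlier GCaMP signal to decay, speed matching limits behavioural differences, and motion correction handles lateral shifts. Dividing by resting fluorescence largely cancels uneven illumination and expression. Z-scoring would reward areas merely for being quiet at rest, so I'll stay with ΔF/F.

For each onset, I'll calculate ΔF/F in both channels against the period from five to two seconds beforehand, keeping preparatory activity out of the baseline. I'll subtract the smoothed 405 nm signal using pixelwise coefficients fitted at rest, then average over the first second and each atlas area, and finally over onsets within each mouse.

Before committing the year, I'll put about three mice expressing plain GFP in the same neurons through the identical preparation and analysis. Their corrected onset maps should be flat, so whatever remains estimates my regional error. If my top two lead the rest by clearly more than that, I'll be fairly confident in them. Otherwise, I'll treat the contenders as tied and choose between them on anatomical grounds.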